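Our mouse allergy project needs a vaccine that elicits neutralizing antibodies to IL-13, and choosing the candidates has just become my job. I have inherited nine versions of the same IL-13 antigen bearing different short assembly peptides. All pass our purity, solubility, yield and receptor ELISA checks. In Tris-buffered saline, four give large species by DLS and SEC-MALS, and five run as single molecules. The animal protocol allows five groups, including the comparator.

Most people would start by taking the four large species, which fit the available slots neatly. I will resist that, because undetectable assembly in buffer is compatible with a large gain in immunogenicity. Weak oligomers might form in tissue, or the peptide might engage antigen-presenting cells, though neither is established.

My shortlist must therefore include some of the five small ones, chosen for varied peptide types and prior evidence of assembly. For another clue, I will flow equimolar fusion and unfused antigen over immobilized receptor, recording fifteen minutes of SPR dissociation about six times each. I will plot the natural log of the fraction of signal remaining against time. A slope shallower than the control's, beyond replicate scatter, counts in favor. So does a stronger draining node signal three days after injecting comparably labeled proteins, if I can spare animals. These clues have little validation, so lacking them disqualifies nothing.

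The fifth group gets the same antigen unfused, at equal dose in the same adjuvant. Neutralization, IL-13 titers and anti-peptide titers will show me which fusion to keep.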